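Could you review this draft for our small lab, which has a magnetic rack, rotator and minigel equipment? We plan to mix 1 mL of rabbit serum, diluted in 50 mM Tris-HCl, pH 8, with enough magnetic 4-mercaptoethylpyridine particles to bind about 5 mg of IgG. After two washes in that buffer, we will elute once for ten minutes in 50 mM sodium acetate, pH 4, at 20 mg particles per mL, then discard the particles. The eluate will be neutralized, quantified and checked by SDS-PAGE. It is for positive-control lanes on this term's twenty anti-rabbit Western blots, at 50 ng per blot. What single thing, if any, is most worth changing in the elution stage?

Twenty blots at 50 ng need just 1 µg of IgG, so I'll judge the elution against that. A millilitre of rabbit serum holds roughly 10 mg. Half or more will leave in the supernatant and washes, but I still expect milligrams on the particles.

Release depends on protonating the pyridine ligand, whose pKa is near 4.8, so that it repels the positively charged antibody. The ligand takes those protons from the buffer, as does any leftover Tris. At 20 mg of particles per mL, the pH could therefore drift above 4 and leave some IgG bound. A single ten-minute elution may leave more behind, and all of that goes in the bin with the particles. Would stronger buffer or a second elution be worthwhile? Even 1% recovery from 5 mg gives 50 µg, fifty times the term's requirement. I see no reason to expect anything that poor, since about 85% of the acetate buffer starts in its acid form and will resist the rise.

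Next I consider what reaches the eluate. Some albumin and other serum proteins will come along and inflate the protein reading, but the gel will show roughly how much, and a positive control tolerates even a twofold loading error. Acid could aggregate a little antibody, though ten minutes at pH 4 followed by neutralization is mild, and this IgG will be denatured in SDS anyway. It only has to be recognized by the anti-rabbit antibody. The acetate and neutralization salts will be diluted to insignificance in preparing a 50 ng load.

An outright failure would show up at quantification, before any blot depended on it, and the plausible losses pose very little risk to so small a requirement. I would change nothing in the elution and go ahead as drafted.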